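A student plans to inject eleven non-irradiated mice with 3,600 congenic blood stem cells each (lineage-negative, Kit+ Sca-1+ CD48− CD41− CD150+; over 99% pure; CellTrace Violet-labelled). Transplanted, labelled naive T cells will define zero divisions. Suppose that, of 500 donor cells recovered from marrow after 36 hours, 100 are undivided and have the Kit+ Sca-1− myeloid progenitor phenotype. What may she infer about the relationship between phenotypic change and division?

She may infer that transplanted stem cells can acquire a myeloid progenitor surface phenotype without first dividing. In this experiment, 20% of recovered donor cells have both lost Sca-1 and remained undivided at 36 hours, so division is not required for that change.

The congenic marker establishes that the cells came from the graft, and the sort establishes that the graft began as Sca-1+. CellTrace Violet intensity roughly halves at each division, and naive T cells, which stay essentially undivided over this period in a non-irradiated host, show where undiluted dye lies after the same time in vivo.

The natural alternative is that these cells were already progenitors and slipped through the sort. The numbers make that very unlikely. She injects 39,600 cells in total, of which fewer than about 400 are contaminants of any kind. Recovering 500 donor cells is a yield of about 1.3%, so contaminants recovered at the same rate would contribute about five cells at most. To supply all 100, every contaminant would have to be a myeloid progenitor, be recovered about twenty times as efficiently as the graft overall, and stay undivided despite belonging to an actively cycling population. Proliferation cannot make up the shortfall, because dividing cells leave the undivided gate. If the 500 cells came from a single mouse, the explanation fails outright, since that mouse received fewer than 36 contaminants.

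She should therefore report that 100 of 500 recovered donor cells acquired the Kit+ Sca-1− phenotype before their first division. The figure applies to cells recovered from marrow, and the conclusion concerns surface phenotype, which is what she measured.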